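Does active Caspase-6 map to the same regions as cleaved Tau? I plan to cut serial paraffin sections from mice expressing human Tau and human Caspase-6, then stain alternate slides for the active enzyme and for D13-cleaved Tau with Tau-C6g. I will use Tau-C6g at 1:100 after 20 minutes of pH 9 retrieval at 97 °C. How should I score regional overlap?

Best answer: Hold off on overlap, because under those conditions Tau-C6g also stains wild-type mouse brain, whose Tau is reported to lack the epitope. Your two maps could agree without any D13 fragment being present.

Put wild-type brain, your tissue and a positive control through one run, with neighboring sections receiving or omitting the primary antibody. Clear up any background on the omission slides first. If wild-type brain still stains with Tau-C6g, you cannot score cleavage with it. If it is blank and your tissue stains, preincubate one antibody aliquot with Caspase-6-digested recombinant Tau and another with undigested Tau. The first must abolish staining, and the second must not.

You can also try 20 µg of lysate on a denaturing blot beside digested Tau, undigested Tau and wild-type lysate. The antibody sees the digested standard, but has not been shown to find the fragment in brain, so an empty lane settles nothing.

Score overlap only if the stain passes every control. With a failed stain and no band, present the Caspase-6 map alone and call D13 cleavage undetermined.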